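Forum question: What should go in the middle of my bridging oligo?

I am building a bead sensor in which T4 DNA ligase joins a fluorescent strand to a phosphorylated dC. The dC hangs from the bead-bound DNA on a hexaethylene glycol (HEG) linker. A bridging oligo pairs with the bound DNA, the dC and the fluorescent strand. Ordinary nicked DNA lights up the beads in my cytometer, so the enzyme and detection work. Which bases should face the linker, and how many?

Best answer: Most people would try a generous run of adenines, since they stack like a helix. That stiffness is the likely trouble. Six stacked bases span about 29 Å, while HEG typically spans 19 Å, so the dC struggles to reach the junction. Use two unpaired thymidines, which match that span. If you need extra bases, keep them thymidines, which can loop out. At six bases, expect tens of times more product than with adenines. The explanation is inferred, and beads may behave differently, so check two and three thymidines on yours.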